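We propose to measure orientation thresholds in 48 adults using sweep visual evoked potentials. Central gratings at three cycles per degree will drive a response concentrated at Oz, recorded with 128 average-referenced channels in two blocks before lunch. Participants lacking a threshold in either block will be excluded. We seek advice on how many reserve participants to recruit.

Your exclusion rate rests on detecting a narrow peak against a global baseline. Whenever background is shared regionally, subtracting a global mean leaves most of it behind, whereas subtracting adjacent sensors removes much of it. Detection can improve even though some signal goes too.

In your design, posterior background will remain at Oz, joined by muscle activity from distant channels. Runs of significant steps may break up, so you could discard people with perfectly usable responses.

Before budgeting replacements, try a small occipital reference. It approximates a Laplacian and can raise both z-scores and the within-session reliability of orientation thresholds. In pilot data, repair bad channels, verify the peak on an average-referenced map, and subtract the mean of Oz, O1, O2, POz and Iz from every channel. Compare failed estimates and between-block ICC(3,1) under each reference, then recruit reserves for the failure rate that remains.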